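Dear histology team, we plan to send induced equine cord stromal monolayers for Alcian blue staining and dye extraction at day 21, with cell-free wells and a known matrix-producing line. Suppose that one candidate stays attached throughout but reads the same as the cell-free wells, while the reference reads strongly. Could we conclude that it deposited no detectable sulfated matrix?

An extract gathers dye from every source in the well, and such combined readings can make one source seem larger than it is. With these cultures, intracellular blue can give a poor cartilage former a strong reading. That is why we would locate the stain, and credit only extracellular matrix, before believing a high value.

Stained cells can only add signal, however. They may be contributing elsewhere on your plate, but if cells and matrix together are indistinguishable from the blank, matrix alone is too.

So yes, the standard extraction would support your conclusion, without extra imaging. Report no detectable sulfated matrix at day 21 under these conditions, and show the blank and reference values alongside.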